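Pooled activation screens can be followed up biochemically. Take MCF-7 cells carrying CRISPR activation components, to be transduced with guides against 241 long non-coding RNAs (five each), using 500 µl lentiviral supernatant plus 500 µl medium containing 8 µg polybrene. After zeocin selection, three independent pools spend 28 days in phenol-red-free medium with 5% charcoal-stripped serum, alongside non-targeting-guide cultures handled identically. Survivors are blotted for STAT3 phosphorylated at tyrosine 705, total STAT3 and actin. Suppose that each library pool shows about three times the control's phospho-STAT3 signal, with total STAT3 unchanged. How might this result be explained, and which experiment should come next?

The obvious reading is that estrogen deprivation enriched cells in which an activated long non-coding RNA supports survival or growth, and that these cells have more active STAT3. With total STAT3 unchanged, a larger fraction of the protein is phosphorylated, as would follow from increased IL-6 family signalling through JAK kinases or weaker negative feedback. Agreement among three independent pools makes a chance clone unlikely.

Could simply carrying the library raise phosphorylation, without any selection? Lentiviral exposure, zeocin, the activation machinery and stripped serum are all shared with the non-targeting controls, so the effect would have to come from the targeted genes. At one guide per cell, each gene is initially activated in only about 0.4% of the pool. One target would need to raise phospho-STAT3 roughly 500-fold in those cells to triple the average, and even several guides per cell would leave an implausibly large requirement. Alternatively, many unrelated RNAs would all have to activate STAT3 strongly, or a tiny minority would have to secrete enough cytokine to drive the whole culture. Expansion of advantaged cells over four weeks is much more plausible.

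The next experiment is therefore to amplify and sequence the guides from the surviving pools and compare their abundance with the starting representation. Favour RNAs with several guides enriched in all three pools. Then introduce those guides individually, confirm induction by RT-qPCR, and measure phospho-STAT3 and growth in stripped serum. STAT3 knockdown or JAK inhibition in these lines will show whether the growth advantage requires the pathway.

The straightforward interpretation holds: deprivation most likely selected cells with elevated STAT3 signalling, and the enriched guides will point to the RNAs responsible.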